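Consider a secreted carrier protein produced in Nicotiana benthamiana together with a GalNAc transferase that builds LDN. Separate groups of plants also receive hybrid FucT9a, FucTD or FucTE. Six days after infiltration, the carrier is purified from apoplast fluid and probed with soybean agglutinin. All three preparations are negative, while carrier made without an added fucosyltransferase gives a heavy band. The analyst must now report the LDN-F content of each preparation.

Establish by mass whether the fucosylated antennae contain GalNAc. Compare spectra of PNGase A-released glycans before and after digestion with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. Among the survivors, fucosylated terminal GlcNAc lies 203 Da below single LDN-F. Express each as a fraction of total glycan intensity after digestion.

Blank lectin lanes cannot make this distinction, because absent and masked GalNAc look alike. Expect mostly LDN-F from FucTD and FucTE, but limited LDN-F and substantial fucosylated GlcNAc from FucT9a. This pattern has only semiquantitative support, so measure it for every new carrier.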